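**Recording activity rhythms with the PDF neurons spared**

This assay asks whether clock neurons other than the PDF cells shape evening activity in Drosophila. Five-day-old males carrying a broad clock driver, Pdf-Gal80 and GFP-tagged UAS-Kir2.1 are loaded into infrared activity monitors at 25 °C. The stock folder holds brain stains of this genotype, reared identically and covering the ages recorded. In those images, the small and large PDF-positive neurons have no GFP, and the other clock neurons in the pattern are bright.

Use Pdf-Gal80 as planned and start recording. A Gal80 line named for a marker needs replacing when it supplies too little repressor for the driver in the cells being spared. That happens with CCAP-Gal80 against MIP-Gal4 in abdominal neuromeres 1–4, where lines made from the co-expressed bursicon genes work better. Here, the tagged channel itself is undetectable in the PDF cells, with the actual driver and at the relevant ages, so there is no reason to seek another promoter.

1. Keep the same insertions and rearing conditions, because the images apply to that combination.
2. Include flies carrying the driver and Kir2.1 without Gal80, to show the effect of silencing the whole pattern.
3. Include both parental controls, because insertions and genetic background can alter activity.
4. Entrain and record all groups together, so that they experience the same light and temperature.
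5. Compare the timing and amount of evening activity. Attribute a difference from both parental controls to the driver's remaining cells, since those still express the channel.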